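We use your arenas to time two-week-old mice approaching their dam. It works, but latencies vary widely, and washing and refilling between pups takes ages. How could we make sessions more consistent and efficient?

I'd rotate two or three arenas and portion out each litter's bedding beforehand. That removes most of the waiting between pups, and the right bedding may tighten latencies too.

1. If you use only clean bedding, add some from the litter's own cage, since pups of this age can freeze on an unfamiliar floor even with the dam present. Start with 30 cc of soiled bedding per 100 cc of clean corncob for an arena the size of a standard cage, leaving out the nest. Spread it evenly so no patch draws pups away from her. Give each pup a new portion in a clean, dry arena to avoid scent trails, with the next ready while the last dries.
2. Standardise the odour by testing a fixed three or four days after a cage change.
3. Keep temperature steady. Hold waiting pups together at about 32 to 34°C, and check that the arena floor is equally warm across sessions.
4. Fix the separation time, for example at 15 minutes, since time away from the dam changes motivation. Stagger removals if the litter is large.
5. Test at the same postnatal day and time of day, under dim, even light. Record weight and eye opening, as one day matters at this age.
6. Mark the start point and the dam's position, about 15 to 20 cm apart, and release every pup facing the same way. If she's awake, put her behind mesh so she can't retrieve them. If she's anaesthetised, keep her warm and in the same posture.
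7. Film from above, define arrival in advance and cap trials at three minutes, or your current limit if many take longer. Score time to start moving separately from travel time, which shows whether hesitation is causing the spread.

Try this on two litters before switching, since your pups already approach and may gain little from the mix, and avoid changing methods midway through a cohort. Plot latency against test order, since a drift suggests cooling, separation time or scent trails. If washing still holds you up, give each pup a removable liner with a portion of the same bedding mix.

Some spread will remain, so treat timeouts as censored and include litter in the analysis.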